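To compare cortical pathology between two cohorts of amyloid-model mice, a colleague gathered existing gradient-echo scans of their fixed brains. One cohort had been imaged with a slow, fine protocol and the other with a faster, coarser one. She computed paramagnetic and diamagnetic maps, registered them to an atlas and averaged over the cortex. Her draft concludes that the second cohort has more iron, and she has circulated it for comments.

The conclusion has to wait until both cohorts are reconstructed at one voxel size. Averaging over a large region feels safe, but DECOMPOSE-QSM does not preserve regional means across resolutions. Nor do both components simply fade. Between 30 and 90 µm, cortical paramagnetic susceptibility (PCS) grows as diamagnetic magnitude (|DCS|) declines, which looks like added iron. Atlas registration cannot undo this.

I recommend the following revision.

1. Denoise the complex data, and truncate the fine scans in k-space to several resolutions, including that of the fast protocol. Hold the field of view constant.
2. Unwrap, remove the background, invert each echo and decompose anew for every version, without changing physical kernel sizes.
3. Mask out vessels and artifacts, then chart net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) by voxel size.
4. Test the cohort difference only at the shared resolution.

The charts matter because this behavior has not been widely checked across pipelines. Even a difference that survives needs histological support, as PCS is not specific to iron.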